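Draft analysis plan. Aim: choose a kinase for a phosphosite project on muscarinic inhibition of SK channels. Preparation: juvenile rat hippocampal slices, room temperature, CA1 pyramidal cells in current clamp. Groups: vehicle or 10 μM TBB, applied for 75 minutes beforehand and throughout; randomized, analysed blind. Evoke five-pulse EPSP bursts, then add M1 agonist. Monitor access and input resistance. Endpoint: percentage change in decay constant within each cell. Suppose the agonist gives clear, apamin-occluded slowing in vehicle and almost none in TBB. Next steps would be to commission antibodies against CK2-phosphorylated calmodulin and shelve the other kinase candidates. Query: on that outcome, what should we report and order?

The intended inference runs from M1 receptors through CK2 and calmodulin phosphorylation to reduced SK current and slower EPSP decay. Apamin occlusion ties the slowing to SK in vehicle. Randomization, blinding and resistance monitoring make bias or deteriorating recordings unlikely explanations for the group difference.

What remains assumed is that SK still shapes the decay after 75 minutes in TBB. CK2 is bound to the channel complex and, opposed by PP2A, sets its resting calcium sensitivity. The simple prediction is that inhibition strengthens SK activity, but prolonged treatment changes the starting state, and channels driven closer to calcium saturation could resist modulation by another kinase. CK2 also supports NMDA receptor function, and TBB has other targets. If treatment reduces the synaptic calcium entry that recruits SK, or the NMDA component that SK restrains, there may be little apamin-sensitive decay left for the agonist to alter.

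Either situation could abolish the slowing even if M1 normally acts through PKC, a credible alternative for a Gq-coupled receptor. Resting input resistance would not reveal the loss of a synaptically recruited conductance, and expressing each cell as a percentage of its own baseline hides differences that preceded the agonist. This is a substantial risk, though CK2 could still prove to be the mediator.

The deciding control is apamin alone in slices given the same TBB pretreatment, compared with vehicle using absolute decay constants. If apamin also fails to slow the decay, the assay has lost its ability to report SK inhibition. If its effect is preserved, the case for CK2 improves, and a parallel PKC inhibitor group would test the main rival.

On the stated outcome, report that TBB pretreatment prevents the muscarinic slowing, with the responsible kinase unresolved. Order apamin and a PKC inhibitor, defer the antibodies, and keep the other candidates open.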